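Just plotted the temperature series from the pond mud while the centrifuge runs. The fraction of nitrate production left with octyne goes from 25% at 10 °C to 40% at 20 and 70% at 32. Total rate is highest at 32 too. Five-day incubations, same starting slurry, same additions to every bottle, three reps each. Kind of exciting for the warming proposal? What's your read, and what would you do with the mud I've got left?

It's promising, but check that the octyne worked before crediting archaea. With the total also highest at 32 °C, the absolute octyne-resistant rate is at least 2.8 times that at 10 °C, which fits the warmer optima often seen for archaea in soils. But a standard dose can leave bacteria substantially active in sediment. Whether it does in your mud needs testing, especially in warm bottles, where less dissolves and surviving bacteria can grow over five days, mimicking an archaeal trend.

Here is how I'd use the mud:

1. Freeze starting mud and today's pellets for archaeal, bacterial and comammox amoA qPCR. Bacterial growth under octyne would reveal escape. Flat counts only reassure if bacteria grew in the controls.
2. Repeat at all three temperatures with no inhibitor, your usual octyne dose, double that dose and acetylene, in triplicate. Measure nitrite plus nitrate at 0, 12, 24 and 48 hours. A fraction near 70% at 32 °C from the outset at both doses, abolished by acetylene, supports archaea if qPCR shows no escape. If it drops or bacteria grew under octyne, even early rates are only upper bounds on archaeal activity. Then estimate inhibition at each temperature by modeling nitrate and gene counts together.
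3. Check ammonium and oxygen, including in today's bottles if possible. If the warm controls ran short, the resistant fraction is inflated.
4. Keep the rest at 4 °C, then compare the pond's summer temperature with 2 and 4 °C above it, which is closer to realistic warming.

For the proposal, plot absolute sensitive and resistant rates as preliminary evidence of a temperature response, noting that the resistant rate may include bacteria. Your replicates share one slurry, so add independent cores next trip.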